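When two substances reach a detector together, it reports their sum as one peak. Arginine assays by anion exchange show the consequence. Something from unwashed glass vials, probably released by the surface, elutes with the amino acid and builds up on standing, so stored samples appear richer in arginine than they are.

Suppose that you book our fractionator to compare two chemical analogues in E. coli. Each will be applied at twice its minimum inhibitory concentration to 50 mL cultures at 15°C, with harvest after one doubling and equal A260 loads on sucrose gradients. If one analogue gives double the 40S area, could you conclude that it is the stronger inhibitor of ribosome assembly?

Converting an area to an amount assumes a sole contributor, and any companion makes the estimate too high. Read 50S precursor for arginine, and time in drug for time in the vial. A doubling in vancomycin at this temperature can add a 40S particle, possibly by lysis, though the evidence is limited. If your analogue causes similar damage, you could favour the wrong compound.

Because drugs aimed outside the ribosome can generate this peak, area alone cannot rank assembly inhibitors. Include a cell-wall control, expecting that it may show a peak, but don't subtract it as a blank, since damage may differ between drugs. Add [14C]-uridine at dosing and compare the analogues at 1% and 15% of a doubling, monitoring turbidity and RNA release. Rank them only on particles that contain immature rRNA and assembly factors, and whose label enters mature ribosomes after washout.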